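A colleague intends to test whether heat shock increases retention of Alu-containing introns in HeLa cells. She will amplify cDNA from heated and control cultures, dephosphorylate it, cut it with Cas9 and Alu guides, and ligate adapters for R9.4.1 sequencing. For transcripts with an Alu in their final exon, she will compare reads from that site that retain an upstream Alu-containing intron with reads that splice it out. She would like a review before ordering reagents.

Dephosphorylating, cutting and ligating is the customary route, but on amplified human cDNA it leaves adapter in over half the pores, while less than a tenth read strands. Retention estimates need adequate counts of both isoforms, and the rarer one will often be missed at that output.

The most valuable change is to block 3′ ends before anything else, which all but ends the adapter occupancy. A protease digestion after cutting improves yield about four times over. With both, early output is some fortyfold higher and approaches that of an untargeted cDNA library. The probable reasons are that dephosphorylated cDNA can still join adapters through its 3′ hydroxyls, and that Cas9 covers the ends it has cut.

Each sample should be prepared as follows.

1. Combine 2 µg of cDNA, 20 U terminal transferase (TdT), 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of 1× TdT buffer. Hold at 37 °C for two hours.
2. Stop the reaction at 75 °C for 20 minutes, purify on beads and elute in 24 µL of water.
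3. Add 3 µL of Quick CIP and 3 µL of 10× CutSmart buffer. Allow 30 minutes at 37 °C and five at 80 °C.
4. Add 10 pmol of Cas9-guide complex and cut for 15 minutes at 37 °C.
5. Add 1.5 µL of thermolabile protease (Qiagen 19155). Allow 10 minutes at 56 °C, then inactivate for 15 at 70 °C.
6. Tail with 5 U Taq polymerase and 1 µL of 10 mM dATP for five minutes at 72 °C.
7. Ligate adapters and purify with 0.4× beads, washing with Short Fragment Buffer.

She can expect close to nine reads in ten to contain the target repeat. The changes cost about three hours and one more cleanup, so she should add TdT, ddGTP and protease to her order and use them on heated and control samples alike.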